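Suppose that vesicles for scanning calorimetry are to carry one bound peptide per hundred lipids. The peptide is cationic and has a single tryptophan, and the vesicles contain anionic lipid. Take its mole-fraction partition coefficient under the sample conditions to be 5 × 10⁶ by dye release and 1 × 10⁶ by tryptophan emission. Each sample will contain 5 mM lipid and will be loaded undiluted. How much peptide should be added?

Most people would simply divide the lipid concentration by one hundred, and here they would be right.

That shortcut fails when a substantial share of the peptide stays in solution. The choice of partition coefficient K then matters. For L18W-PGLa on POPE:POPG vesicles, leakage gives apparent values up to about eight times the spectral ones, and judging between them calls for measuring free peptide after removing the vesicles.

To see whether a sample is affected, compare its lipid concentration L with W/K, using the lower coefficient and the water concentration W = 55.3 M. In this example W/K is about 55 µM, which 5 mM lipid exceeds ninetyfold. The bound fraction, L/(L + W/K), is 98.9% with the lower coefficient and 99.8% with the higher. A fivefold disagreement in K thus changes the bound amount by about one percent, and bound peptide per lipid is effectively total peptide divided by lipid.

Prepare the samples with 50 µM peptide and treat the bound ratio as 1:100.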